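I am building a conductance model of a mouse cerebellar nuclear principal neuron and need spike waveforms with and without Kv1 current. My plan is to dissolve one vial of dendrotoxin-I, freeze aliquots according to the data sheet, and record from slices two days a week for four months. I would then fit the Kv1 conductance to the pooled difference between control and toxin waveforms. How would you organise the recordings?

Pooling a whole series from one vial assumes equal block throughout, yet frozen dendrotoxin appears to lose potency over weeks in these experiments, even with recommended preparation. Your fit would read incomplete block as a small Kv1 conductance, however many cells you included.

Above all, compress the schedule. Finish within about four weeks of dissolving a vial, or buy several and dissolve them in turn. That interval is a planning rule and not a measured shelf life. Save the stock's age with every waveform.

Expect threshold to fall by only about 4 mV on average. Block fast synaptic transmission, apply 100 nM for about ten minutes, and average at least 50 spikes before and during toxin. Restore the interspike voltage with steady current, since it shapes the waveform too.

If older stock gives little effect, compare its threshold shift with that from fresh toxin, ideally of the same lot, using several cells each in interleaved slices under identical application conditions. If it consistently does less, record the key waveforms again with fresh toxin and fit the model to those.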